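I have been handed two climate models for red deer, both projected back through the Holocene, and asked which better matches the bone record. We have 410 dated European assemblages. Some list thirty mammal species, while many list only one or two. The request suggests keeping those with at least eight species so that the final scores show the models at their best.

A quick report would present the filtered scores as cleaner and blame any decline on the models. But the cutoff also changes which places I test. If rich assemblages, even those without deer, cluster in predicted habitat, I will discard easy true negatives along with missed presences. Specificity, AUC and TSS (sensitivity + specificity − 1) could fall while sensitivity and precision rise, without one prediction changing.

Evidence for that pattern is narrow, so I should check it here. I will fix thresholds on modern data and assign assemblages to every time slice their dates overlap. Then I will compare the shares of rich and poor sites predicted suitable, separately for presences and absences. A higher share at rich absences means specificity will drop.

Next I will score everything and raise the minimum one species at a time to eight, recording counts and prevalence and stopping if either class runs short. Because absences remain doubtful, I will favour sensitivity, F2 and Sørensen, checking overprediction against modern fit, fossil TSS and AUC, and a deer-everywhere map. What I can report is whether the same model leads throughout.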